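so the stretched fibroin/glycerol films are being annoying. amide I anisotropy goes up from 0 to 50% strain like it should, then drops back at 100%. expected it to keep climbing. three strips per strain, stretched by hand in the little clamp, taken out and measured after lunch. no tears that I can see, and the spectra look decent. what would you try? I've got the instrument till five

My best bet is that the films relaxed between unclamping and measuring. Glycerol keeps the chains mobile, and the 100% strips may have recoiled most. Stretch a fresh strip and measure it straight away, still in the clamp.

First put two ink dots in the middle so you can measure the real strain. Take polarization pairs between them at 0, 50, 75 and 100%, three spots each. Then release the strip and repeat the spectra and dot spacing immediately and after 15, 30 and 60 minutes. That separates the likely causes:

- If anisotropy climbs in the clamp and falls after release, it's relaxation. Measure under tension, or tape the strips to a rigid frame before unclamping, and keep the delay fixed.
- If the dot spacing hasn't doubled at 100%, the film is slipping or stretching mostly near the jaws. Line the grips with fine sandpaper, cut dogbone strips and plot against measured strain.
- If the strain is real but anisotropy drops while clamped, look for whitening or fine cracks under the objective. Microvoids can unload the chains and scramble polarization without a visible tear. Stretch more slowly, with the film humidified first.
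- If only the removed strips read low, without any recoil, they may be twisted or mounted off axis. Flatten one, realign it and remeasure.

While the released strip sits, check whether all three original 100% strips were low. If one is dragging down the mean, or the drop is within the scatter, you may simply have a plateau. Spend the remaining time repeating the clamped series on two more strips, and note the room humidity.

If the clamp won't fit under the objective, tape the stretched film across a slotted card before releasing it. Should you run out of time, crossed polarizers on an ordinary microscope will let you follow relaxation and spot uneven stretching after five.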